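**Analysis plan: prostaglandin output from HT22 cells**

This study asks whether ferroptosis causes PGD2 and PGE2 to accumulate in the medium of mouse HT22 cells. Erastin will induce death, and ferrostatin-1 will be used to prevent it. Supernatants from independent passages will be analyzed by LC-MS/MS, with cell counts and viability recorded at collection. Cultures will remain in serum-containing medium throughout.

**Groups.** Each passage will supply vehicle (V), erastin (E), ferrostatin-1 (F), and combined treatment (EF). Matched cell-free medium (M) will be incubated alongside.

**Primary analysis.** We will estimate (EF/F)/(E/V) from the interaction in a two-way ANOVA on log concentrations, blocking by passage. Agreement between EF and V is insufficient, because ferrostatin-1 can suppress prostaglandin release from healthy cells. F/V will measure that effect in this line.

**Decision rules.** Dependence will be supported when EF/F is near one and clearly below E/V. Comparable ratios will be reported as unresolved. No ratio will be calculated from an F value below the quantification limit. Net release will require E to exceed both V and M, since reduced consumption of medium oxylipins can also raise E above V. Absolute concentrations and 95% confidence intervals will accompany all conclusions.

**Confirmation and scope.** We will repeat the analysis with RSL3, and with FSP1-overexpressing cells against their own uninduced baseline. Both rescues prevent peroxidation along with death, so we will not conclude that death itself is necessary.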